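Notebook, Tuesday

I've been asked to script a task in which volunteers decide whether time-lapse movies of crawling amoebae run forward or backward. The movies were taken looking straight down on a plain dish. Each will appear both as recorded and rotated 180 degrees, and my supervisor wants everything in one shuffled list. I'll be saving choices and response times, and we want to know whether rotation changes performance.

These answers come from people asking themselves whether a movie looks right. With faces, being upside down also looks wrong, so mixing orientations may push answers toward "backward" and add switching time. There I would use counterbalanced orientation blocks.

But an amoeba seen from above has no right way up. My volunteers can't tell which version is rotated, so rotation suggests neither answer and gives them no switch to notice. I'll shuffle the whole list as requested, balance the directions, and compare sensitivity, criterion and log response time as usual.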